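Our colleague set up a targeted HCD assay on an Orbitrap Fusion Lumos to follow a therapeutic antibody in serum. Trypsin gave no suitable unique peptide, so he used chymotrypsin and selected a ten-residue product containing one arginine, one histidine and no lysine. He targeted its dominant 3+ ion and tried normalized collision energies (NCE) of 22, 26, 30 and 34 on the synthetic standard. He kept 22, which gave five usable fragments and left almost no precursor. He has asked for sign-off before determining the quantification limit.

Extend the energy range down to about 4 before signing off, and expect that the best value may lie in the mid-teens. This ion carries three charges but has only two residues from the group Arg, Lys and His. The surplus proton probably lets the backbone cleave under very gentle activation. Such an ion can peak at half the usual 30, and roughly ten units below its 2+ form.

His choice was the lowest value tested, so he has not located a peak. An exhausted precursor is no reassurance, as the long fragments may be breaking up too. Nor do five fragments require an energy in the twenties, since all five may be stronger below it.

He should infuse the standard and cover NCE 4 to 42 in two-unit steps, with five randomly ordered scans each. Using averaged spectra, without precursor-derived ions or fragments under three residues, he should maximize the absolute intensity of the fifth-ranked fragment and see it decline on both sides. The guide values come from an Exploris 480, so only his own sweep can fix the Lumos setting. Reference spectra and the quantification limit should follow at that energy.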